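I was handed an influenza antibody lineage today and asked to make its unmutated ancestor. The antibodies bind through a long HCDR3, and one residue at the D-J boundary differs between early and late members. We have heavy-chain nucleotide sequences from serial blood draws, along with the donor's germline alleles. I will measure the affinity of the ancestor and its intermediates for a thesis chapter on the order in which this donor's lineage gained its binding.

The usual approach is nucleotide alignment followed by phylogenetic inference, and its weakness is that it recovers only one recombination event. That matters when the construct stands in for the B cells a vaccine must prime in other people, who make their own junctions. For that job I would search unexposed repertoires with the doubtful position left open and take the commonest residue.

But this chapter asks how this donor's lineage gained its binding. The single recombination event is exactly what I want. A residue that is popular in other people might never have existed in this clone, and inserting it could create an affinity step that never happened.

So I will proceed in the ordinary way. I will align the reads to the donor's own alleles, build the lineage tree and infer the root, expecting the early, lightly mutated members to be especially informative. Then I will look at the support for the boundary codon. If two residues remain plausible, I will express both ancestors and see whether the account of maturation depends on the choice.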